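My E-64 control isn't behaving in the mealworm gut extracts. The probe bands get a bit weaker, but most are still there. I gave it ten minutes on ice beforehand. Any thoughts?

Most likely the E-64 hasn't had time to react, as ten minutes on ice is short and gut extracts are rich in protease. I'd try these in order:

1. Preincubate with 50 µM E-64 for 30 minutes at room temperature, in labelling buffer at pH 5.5 with 2 mM fresh DTT, because the active site must be reduced.
2. If bands persist, dilute the extract fivefold and use fresh E-64 at 100 µM, in case it was depleted or degraded.
3. If they still remain, lower the probe concentration and run heat-inactivated and no-probe controls. Bands that survive heating are probably background. If that hides your targets, compare untreated DCG-04, an ester, with its freshly hydrolysed acid (10 mM NaOH, 10% DMSO, one hour), which may label more selectively.

This assumes a cysteine protease probe such as DCG-04. Mealworm guts also contain plenty of serine proteases, and E-64 won't block their labelling by a serine-directed probe.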